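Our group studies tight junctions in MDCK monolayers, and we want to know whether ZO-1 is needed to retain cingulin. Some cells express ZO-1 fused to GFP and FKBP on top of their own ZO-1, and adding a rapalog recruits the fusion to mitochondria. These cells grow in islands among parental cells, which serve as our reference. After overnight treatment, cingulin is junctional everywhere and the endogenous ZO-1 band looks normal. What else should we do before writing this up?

Look much earlier, and farther from the islands. Rapidly relocating a tagged scaffold can disrupt assemblies that contain the native protein too. Partners may escape and return long before morning, and even a knockout may never show that release.

Image the fusion to find when it leaves junctions. Fix at that moment, 15 and 30 minutes later, and then hourly. Include vehicle controls and rapalog-treated cells carrying only the mitochondrial anchor. Measure cytoplasmic cingulin in equal, membrane-free circles within islands and in successive rows of parental cells. Average per monolayer, and use as your reference only rows where the signal has leveled off, since untargeted neighbors may respond too.

Stain for ZO-1 to see whether any remains at junctions, because a normal band does not establish function. Vary the fusion dose, and include cells lacking endogenous ZO-1. Confirm any release by inducible cleavage, checking total cingulin, E-cadherin and actin.

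This behavior is known from Dishevelled in fly wings and may not extend to ZO-1. The early samples and row profiles will tell you.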